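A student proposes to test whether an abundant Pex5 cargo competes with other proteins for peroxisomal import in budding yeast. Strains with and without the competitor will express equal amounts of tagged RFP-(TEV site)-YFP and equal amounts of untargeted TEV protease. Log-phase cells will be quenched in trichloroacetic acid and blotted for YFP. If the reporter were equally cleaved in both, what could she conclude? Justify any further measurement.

Model answer. Proteolysis during extraction is no serious concern, because the acid inactivates the protease at harvest. The weak assumption is that, in the living cell, an enzyme without an address cannot reach an organelle. Where cargo enters folded, binding to that cargo may be address enough, and the reaction goes on after import.

TEV protease probably gains entry by this means. Reporter delayed by competition would be cut outside, and promptly imported reporter could be cut inside, yielding identical bands. She could not conclude that import has spare capacity, as such blots can overlook a change of about tenfold in import before cleavage.

She should locate the RFP, since only cleavage before import leaves it in the cytosol. After titrating protease over roughly a hundredfold range, with a control lacking it, she should image both strains confocally at one level giving measurable diffuse and punctate RFP. With peroxisomes identified by YFP, background subtracted and any change in peroxisomal volume allowed for, a smaller peroxisomal share of RFP in the competitor strain would indicate slowed import.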